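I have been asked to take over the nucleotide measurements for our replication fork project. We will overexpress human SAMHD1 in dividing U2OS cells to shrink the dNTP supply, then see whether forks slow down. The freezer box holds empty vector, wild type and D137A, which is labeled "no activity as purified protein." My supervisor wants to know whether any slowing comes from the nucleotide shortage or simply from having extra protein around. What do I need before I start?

Most people would let D137A stand for extra protein with normal pools. But that substitution damages an allosteric site and leaves the catalytic site intact. When overexpressed, it can still deplete dNTPs, so I should expect pools somewhere between vector and wild type. If it slowed forks, I could wrongly conclude that hydrolysis was unnecessary.

What I need most, then, is a fourth plasmid carrying the catalytic mutant D207N, expressed at the same level as the others. Abundant protein, cellular GTP or endogenous subunits might prop up weak activation. Those explanations are untested, but none would mend a broken active site.

For each dNTP, I will calculate R = (vector − mutant) / (vector − wild type), with uncertainty from independent transfections. D207N should sit near zero, while one means wild-type depletion. If D137A exceeds zero, I will try lower expression and knockout cells. Fork speed gets its own analysis, since it cannot tell me whether hydrolysis occurred.

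The evidence is narrow and labs disagree, so I will pilot all four plasmids in our U2OS cells first.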